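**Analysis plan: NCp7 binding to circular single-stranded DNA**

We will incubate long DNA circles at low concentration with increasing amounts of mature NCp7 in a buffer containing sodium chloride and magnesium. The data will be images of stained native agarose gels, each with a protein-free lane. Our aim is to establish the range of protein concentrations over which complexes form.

Counting only retarded DNA would mistake the onset of aggregation for the onset of binding. NCp7 compacts individual circles, making them migrate faster than free DNA. We will therefore score bands ahead of the control as compact complexes, expecting peak mobility near one protein per 8–10 nucleotides (1 ng/µL DNA is about 3 µM nucleotides). Trailing smears and well signal will be scored separately as probable aggregates, which high concentration and excess protein promote. To check these assignments, we will dilute both partners at a fixed ratio, which should favour the fast band, and assess particle size by light scattering.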